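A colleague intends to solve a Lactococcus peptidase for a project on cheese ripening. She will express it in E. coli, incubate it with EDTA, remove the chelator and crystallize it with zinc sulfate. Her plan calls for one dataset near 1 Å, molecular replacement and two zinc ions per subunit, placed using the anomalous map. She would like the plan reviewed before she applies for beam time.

The plan locates metals but does not identify them. T. brucei acidic leucine aminopeptidase, after comparable treatment, can hold what is most likely manganese at both sites. A related Pseudomonas putida enzyme made in E. coli also carries manganese. How common the mismatch is remains unclear, so she should check her peptidase. Her proposed map would show peaks for either element.

The essential addition is an X-ray fluorescence spectrum of the crystal, alongside one of a loop holding only surrounding solution. Excitation at 0.98 Å will reveal zinc at 8.64 keV and manganese at 5.90 keV. If zinc exceeds the blank and is the sole transition metal, she can build it at strong anomalous peaks with suitable geometry.

Any other result calls for two datasets from one crystal, at 0.98 and 1.305 Å, bracketing zinc's 1.283 Å edge. She should keep Friedel mates separate and calculate both anomalous difference maps with refined model phases and identical resolution limits. At the longer wavelength, a zinc peak should retain only about a fifth of its height, while a manganese peak should be about half as tall again. If the datasets differ in quality, visible sulfur peaks provide a reference, against which manganese holds steady and zinc collapses.

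Will this certainly give one element per site? It will not. The loss of zinc signal across the edge is established physics, but an intermediate change may reflect a mixture. A rise rules out zinc as the main occupant, yet also fits iron, cobalt, nickel or copper. Fluorescence narrows that list, and any remaining candidates need data across their own edges, such as 1.896 Å for manganese. None of this establishes the metal's origin or the cofactor used in Lactococcus.

I recommend applying for a tunable beamline with a fluorescence detector. She should leave sites lacking metal density empty, build the element both measurements support, and label any untested assignment provisional.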